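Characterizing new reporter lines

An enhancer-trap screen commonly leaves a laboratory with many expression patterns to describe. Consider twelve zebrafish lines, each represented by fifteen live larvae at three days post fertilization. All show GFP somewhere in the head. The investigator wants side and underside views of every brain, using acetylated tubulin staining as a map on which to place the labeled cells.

These brains can be freed a tubeful at a time, avoiding some fifteen hours of dissection. The essential choice is to replace paraformaldehyde with 2% trichloroacetic acid, made in phosphate-buffered saline (PBS) containing 1% Triton X-100. Anesthetized larvae are fixed for several hours, washed, and rocked in 1 mg/mL collagenase in PBS. When they begin to crumble, within 10–20 minutes, washing stops the digestion, and a gentle swirl separates brains from bodies. A small pilot should establish the timing. Antibodies reveal GFP and tubulin well, but certain antigens and bright-field morphology are poorly preserved.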